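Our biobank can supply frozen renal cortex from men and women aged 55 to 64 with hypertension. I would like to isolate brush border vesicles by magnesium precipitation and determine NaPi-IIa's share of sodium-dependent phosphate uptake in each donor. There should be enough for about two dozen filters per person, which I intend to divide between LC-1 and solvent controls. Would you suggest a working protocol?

Spend a third of those filters on BAY-767, which is selective for NaPi-IIa. LC-1 inhibits NaPi-IIb and NaPi-IIc too, and in donors like yours it blocks approximately 20–40 percentage points more uptake. On its own, it would likely give you an inflated share.

1. Allocate eight filters each to solvent, 100 µM LC-1 and 100 µM BAY-767, with DMSO fixed at 1%.

2. Within each set, run four reactions in 125 mM NaCl and four in 125 mM KCl, for 10 seconds at pH 7.4 and 25°C.

3. Subtract the potassium mean from the sodium mean to get net uptake. Calculate percent block as 100 × (1 − net with inhibitor/net with solvent).

4. Should both compounds fail to inhibit, check them and the assay before thawing more tissue.

I recommend this design, though no independent measurement of human NaPi-IIa activity yet backs its estimates. For every donor, tabulate LC-1 block as approximate total SLC34 activity and BAY-767 block, taking its selectivity at 100 µM as an assumption, as the least that NaPi-IIa contributes. Enter the difference as "additional LC-1-sensitive uptake".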